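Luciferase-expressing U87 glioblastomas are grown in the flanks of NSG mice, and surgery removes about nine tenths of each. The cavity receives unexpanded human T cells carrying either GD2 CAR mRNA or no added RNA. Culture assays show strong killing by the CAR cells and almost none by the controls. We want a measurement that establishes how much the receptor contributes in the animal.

Approximate the change in log burden as growth minus background killing minus CAR killing: gt − B(t) − C(t). By one month, B alone can eliminate roughly 80–100% of remnants, so remission barely depends on C. Before about day 8, B is small and the CAR is still expressed. Subtracting the CAR arm's change from the same-donor mock change then estimates C. Hence make log bioluminescence change from postoperative baseline over days 2–8 primary, and consider five days of expansion to reduce B. Support for this timing is limited, so pilot your donor and regimen.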